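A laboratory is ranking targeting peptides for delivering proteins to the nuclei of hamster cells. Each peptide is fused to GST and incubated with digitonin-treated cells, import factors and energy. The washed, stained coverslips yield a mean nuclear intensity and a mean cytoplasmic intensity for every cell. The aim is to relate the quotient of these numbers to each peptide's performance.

Let N be nuclear signal, C the cytoplasmic baseline, and S cargo stuck to cytoplasmic remnants. The measured quotient is N/(C + S), so S = C halves it. Because S can vary among peptides and survives washing, rankings can reverse.

Reduce S by including 0.01% Triton X-100 during transport, with 1% BSA as the fallback. N remains meaningful only if nuclei stay sealed, so verify afterward that they exclude antibodies and cargo-sized dextran. Evidence for the benefit is slim, so compare both additives against plain buffer under identical imaging.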